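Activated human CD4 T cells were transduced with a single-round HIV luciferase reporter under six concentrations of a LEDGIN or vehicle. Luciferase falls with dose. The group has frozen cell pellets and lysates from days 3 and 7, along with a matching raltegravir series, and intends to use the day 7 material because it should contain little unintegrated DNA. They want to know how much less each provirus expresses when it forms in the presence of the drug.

The usual approach divides luciferase by late viral DNA copies. Its flaw is that late copies depend on which cells multiplied after integration, so the quotient describes only the survivors.

Let I(d,t) be integrated copies per cell at dose d on day t. Suppose a fraction f(d) of early proviruses is expressed. Cells carrying these appear to be outgrown, so their share of the culture shrinks by a factor w, while silent proviruses roughly keep pace. In this simplified model, retention is

R(d) = I(d,7)/I(d,3) ≈ 1 − f(d)(1 − w).

A drug that silences proviruses lowers f and therefore raises R. The definition of retention also gives

I(d,7)/I(0,7) = [I(d,3)/I(0,3)] × [R(d)/R(0)].

The late curve is thus the early curve multiplied by a factor that can grow with dose, enough to flatten or invert it. No assay of the late pellet alone can separate the two terms. The procedure follows from this.

1. Measure I(d,3) by nested Alu-LTR qPCR normalized to a single-copy gene. Total DNA qPCR would also count unintegrated forms.
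2. Calculate A(d) = I(d,3)/I(0,3), and fit the integration curve to it.
3. Measure protein-normalized luciferase, L, from that same harvest. The requested expression per provirus, relative to vehicle, is [L(d,3)/L(0,3)]/A(d).
4. Assay the same cultures at day 7 and calculate R(d)/R(0). If it rises with dose, report late counts as persisting proviruses.
5. Analyze raltegravir likewise, at matched multiples of each drug's IC50, to see the effect of reduced integration alone. High doses of it can also leave stable, poorly expressed proviruses.

Retargeted integration could change Alu-LTR detection and hence A(d), although this should largely cancel in R(d). The outgrowth model is inferred from few donors, and day 3 may already include some selection, so sample neighboring days if precision matters.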